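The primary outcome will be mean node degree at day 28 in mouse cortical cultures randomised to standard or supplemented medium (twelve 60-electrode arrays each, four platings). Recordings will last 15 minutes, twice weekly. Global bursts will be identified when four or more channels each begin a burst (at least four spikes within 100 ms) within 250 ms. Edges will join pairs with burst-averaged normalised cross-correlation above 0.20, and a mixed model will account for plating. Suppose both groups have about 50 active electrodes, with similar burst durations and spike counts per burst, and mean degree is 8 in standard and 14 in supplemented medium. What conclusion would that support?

I picture these neurons being carried from the incubator to the rig, jostled, briefly cooled and perhaps losing CO2. Their bursting can shift for several minutes, which matters in a 15-minute recording. But both groups make the same trip, so handling would have to affect one much more strongly to create a 75% difference in degree. With similar active electrode counts and burst properties, I think that unlikely, and a fixed settling period should suffice.

I also wonder whether supplemented neurons simply fire more, pushing chance correlations above 0.20. That would need substantially denser firing within bursts, yet durations and spike counts are similar, as is the number of available nodes. Tighter relative timing is the likelier explanation.

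Provided the difference holds across platings in the mixed model, I would conclude that supplemented medium increases functional connectivity during bursts at day 28. Each electrode is correlated with about 14 others instead of 8, or roughly 29% versus 16% of possible partners. That describes more coordinated firing in that medium, without establishing that more synapses have formed.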